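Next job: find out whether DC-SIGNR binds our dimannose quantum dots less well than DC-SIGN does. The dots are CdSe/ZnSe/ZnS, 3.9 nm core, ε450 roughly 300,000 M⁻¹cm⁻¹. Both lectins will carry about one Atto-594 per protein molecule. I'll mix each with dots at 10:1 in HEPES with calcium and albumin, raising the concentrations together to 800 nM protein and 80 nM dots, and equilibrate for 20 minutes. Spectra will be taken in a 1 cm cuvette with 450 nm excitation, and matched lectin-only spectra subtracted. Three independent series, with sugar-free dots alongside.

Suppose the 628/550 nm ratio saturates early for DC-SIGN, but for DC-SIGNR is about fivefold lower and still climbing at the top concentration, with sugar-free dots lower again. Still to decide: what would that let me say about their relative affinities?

Let's start with what the dots and dye do besides transferring energy: they absorb light. At 80 nM, the dots give an absorbance of 0.024 at 450 nm, costing about 3% of the excitation at the cuvette centre, and that cancels in an emission ratio. Taking roughly 120,000 M⁻¹cm⁻¹ for Atto-594, we get about 0.1 at its peak and a few hundredths at 550 and 628 nm. The ratio shifts by a few percent at most, similarly for both lectins, which cannot produce a fivefold gap.

Next we ask whether anything else makes or blocks contacts. The dye could stick to the coating, calcium could cluster dots, and albumin could cover their surfaces. Sugar-free dots meet all of these in the same HEPES buffer and give less signal, so the extra transfer is sugar dependent. Albumin also limits losses to the walls, and our subtraction removes directly excited dye. Labelling could damage a binding site, but at about one dye per protein it is unlikely to disable one of these related lectins selectively.

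Finally, the lectins position the dye as well as binding sugar. DC-SIGNR might hold it farther from the core or bridge dots, changing the signal per bound protein. Given the steep distance dependence, that could contribute substantially to the height difference. But equally tight binding with poorer transfer would give an early, low plateau. We instead see a curve still climbing where DC-SIGN has long since levelled off.

We can therefore say that DC-SIGNR binds these dimannose dots specifically but more weakly than DC-SIGN, in terms of apparent multivalent affinity under these conditions. We should not call it fivefold weaker, because the ratio is not an affinity scale. DC-SIGNR has no plateau to anchor a dissociation constant, and DC-SIGN's early saturation may give only an upper limit on its own.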